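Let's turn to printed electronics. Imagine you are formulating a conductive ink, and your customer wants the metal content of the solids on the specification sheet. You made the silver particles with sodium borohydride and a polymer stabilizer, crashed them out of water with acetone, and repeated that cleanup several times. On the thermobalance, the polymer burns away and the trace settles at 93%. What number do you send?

Measure the silver itself before you send anything. Weigh some powder, dissolve it in nitric acid, and run atomic absorption. Why bother? Your borohydride turned into sodium borate, and acetone can crash that out too, every time you repeat the cleanup. Borate won't burn away, so your beautifully level 93% is just a ceiling. Something like a fifth of your crystalline solids could be salt. We have little evidence on how typical that is, so compare your own assay with your trace, and send the customer the assay.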